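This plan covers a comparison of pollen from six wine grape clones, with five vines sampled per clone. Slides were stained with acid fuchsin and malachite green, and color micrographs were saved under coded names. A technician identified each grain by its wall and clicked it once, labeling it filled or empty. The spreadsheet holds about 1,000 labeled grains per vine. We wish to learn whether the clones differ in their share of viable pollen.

The analysis will use the recorded tallies directly.

Grape pollen can give inflated percentages when software counts viable objects in the green channel and total objects in the red. Some genotypes bear small stained blobs on their viable grains, and these enter only the green count unless that channel has its own, higher minimum area. Here a person recognized each grain by its wall and labeled it once. A blob has no pollen wall, and every grain in the numerator is also in the denominator, so no size filter or correction is needed.

1. Add up the filled and empty grains across each vine's images.
2. Calculate viability as 100 × filled / (filled + empty).
3. Have a second reader score a random selection of coded images to check labeling consistency.
4. Compare clones with a binomial mixed model that includes a random effect for vine, because grains from one plant are not independent replicates.
5. Report each clone's estimate with its confidence interval.

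Conclusions will concern stainability, since germination was not tested.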